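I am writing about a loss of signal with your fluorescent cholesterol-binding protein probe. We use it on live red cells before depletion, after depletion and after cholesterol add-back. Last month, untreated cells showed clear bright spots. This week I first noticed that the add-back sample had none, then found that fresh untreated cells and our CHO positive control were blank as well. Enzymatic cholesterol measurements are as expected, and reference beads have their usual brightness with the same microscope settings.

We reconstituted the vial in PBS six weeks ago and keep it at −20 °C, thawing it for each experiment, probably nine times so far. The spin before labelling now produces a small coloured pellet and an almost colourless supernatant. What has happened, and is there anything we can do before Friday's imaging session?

The probe has almost certainly aggregated after repeated freezing and thawing. The coloured pellet is your fluorescent protein, leaving very little in the supernatant you label with. That explains the blank CHO control despite normal beads and cholesterol, so this week's staining says nothing about your add-back.

The dependable fix is a fresh vial, so please order today if you have no spare. Reconstitute it gently according to the datasheet, snap-freeze single-use aliquots in low-binding tubes and store them in the dark, at −80 °C unless specified otherwise. Avoid frost-free freezers, which warm periodically. Keep a thawed aliquot on ice and use it that day.

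Test it by Thursday on CHO cells and fresh untreated red cells, using last month's concentration and settings. Keep the spin before labelling, which should now leave the colour in solution. If both controls stain, go ahead with freshly prepared depleted and add-back samples, washing well to remove residual cyclodextrin complex, which can compete for the probe.

Please don't label with the resuspended pellet, because aggregates can produce bright spots that resemble cholesterol domains. If a replacement cannot arrive in time, borrow an aliquot or move the session. Filipin at about 50 µg/mL on fixed cells can show overall cholesterol changes, but it bleaches quickly and will not reproduce your live-cell spots.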